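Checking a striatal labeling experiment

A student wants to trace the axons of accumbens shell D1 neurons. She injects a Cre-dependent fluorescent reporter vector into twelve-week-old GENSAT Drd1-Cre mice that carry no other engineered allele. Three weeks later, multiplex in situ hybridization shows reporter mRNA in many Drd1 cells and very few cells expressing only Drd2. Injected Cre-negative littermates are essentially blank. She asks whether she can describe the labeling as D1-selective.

The usual approach reads selectivity from adult markers, which can miss earlier Cre activity. That matters for inherited floxed genes: this driver can deplete their mRNA in most shell D2 neurons, so both populations need Cre-negative and germline-null references. Here, however, the reporter arrived in adulthood. Developmental Cre could not have recombined it, and no endogenous gene was deleted, so a null has no role. The student should count the fraction of reporter-positive cells carrying each marker, report the labeling as D1-selective, and proceed with tracing.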